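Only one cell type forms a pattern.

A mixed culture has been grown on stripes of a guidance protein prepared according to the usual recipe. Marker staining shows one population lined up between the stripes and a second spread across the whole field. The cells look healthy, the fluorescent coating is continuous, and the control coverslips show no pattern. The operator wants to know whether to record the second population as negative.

The coating may be strong enough for repulsion yet too weak to trap cells. Withhold the negative call until you have tested at least five times the usual concentration.

Prepare both doses in one session. For EphB1-Fc, compare 10 µg/mL plus 30 µg/mL clustering antibody against 50 µg/mL plus 80 µg/mL. Pair each with equimolar Fc and the same amount of antibody. Score each population separately as D_on/(D_on + D_off), where D is somata per unit area, and keep a dose that reveals both responses with controls close to 0.5.

If the second population now favors the stripes, check by live imaging whether it stops there, as attraction or adhesion could also explain the pattern. If it stays even, stain for a downstream signal such as phosphorylated Src. Unequal staining on and off the stripes is a reason to go higher.

The fivefold margin rests on little evidence, and some stop responses appear without it. Verify it with your lot and surface. The usual dose remains adequate when only the repulsion matters.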